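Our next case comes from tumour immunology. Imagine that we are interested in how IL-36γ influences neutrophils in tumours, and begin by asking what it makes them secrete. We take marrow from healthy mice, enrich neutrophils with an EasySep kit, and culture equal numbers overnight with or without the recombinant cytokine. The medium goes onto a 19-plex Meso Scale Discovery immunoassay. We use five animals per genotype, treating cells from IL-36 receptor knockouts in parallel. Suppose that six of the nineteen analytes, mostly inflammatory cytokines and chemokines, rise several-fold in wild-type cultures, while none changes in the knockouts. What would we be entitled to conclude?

The recombinant protein could carry endotoxin, and magnetic enrichment and culture plastic can prime neutrophils. However, untreated cells share the handling, and knockouts retain their endotoxin sensors. Their lack of response makes these explanations, or direct interference with the immunoassay, unlikely.

Enrichment also leaves some other marrow cells behind. Monocytes can secrete much more of certain cytokines per cell, so they could contribute materially to individual analytes, especially scarce ones. Neutrophils dominate the culture and are plausible producers, but sorted cells or intracellular staining would be needed to assign each product.

Tumour conditioning could change the response. That limits extrapolation, but it does not undermine an opening experiment asking what the cytokine can elicit from unconditioned cells.

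The supported conclusion is that IL-36γ acts through its receptor to increase the release of these six mediators in marrow neutrophil preparations, consistent with a selective inflammatory response by neutrophils. Whether tumour-infiltrating neutrophils produce the same pattern, and whether it affects tumour growth, are the next questions.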